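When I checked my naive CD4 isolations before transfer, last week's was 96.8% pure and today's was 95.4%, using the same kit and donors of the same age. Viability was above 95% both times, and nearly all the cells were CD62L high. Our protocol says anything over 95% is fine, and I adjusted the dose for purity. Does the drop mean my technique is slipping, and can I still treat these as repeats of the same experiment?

No, your technique isn't slipping, and yes, these count as repeats. A difference of 1.4 percentage points is ordinary variation between isolations, and gate placement alone can move the figure that much.

Both preparations met your protocol's cutoff, with good viability and a naive phenotype, and you adjusted the dose for purity. Record the purity for each and include experiment as a blocking factor if you pool the results, as you would for any independent repeats.

I'd only look at the kit's age or the bead-to-cell ratio if purity kept falling over several runs or dropped below 95%. Carry on as you are.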